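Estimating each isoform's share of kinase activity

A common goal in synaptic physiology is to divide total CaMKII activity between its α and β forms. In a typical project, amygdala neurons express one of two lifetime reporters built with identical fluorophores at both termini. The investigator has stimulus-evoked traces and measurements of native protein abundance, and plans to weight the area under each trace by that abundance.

Verify the oligomeric state of each reporter before integrating its response. For an exponential decay, area equals amplitude multiplied by decay time, and defective assembly can lower both. This is because phosphorylation between adjacent subunits lets activity accumulate and persist. A tag arrangement harmless to α may therefore understate the share of β, and dividing by the maximal response leaves the kinetic error in place.

Size the reporters by gel filtration with fluorescence detection. Prepare separate HEK293 lysates after two days of expression, including a singly tagged standard for each isoform. Clear them by ultracentrifugation and apply them to Superose 6. Holoenzymes elute close to their standard. A large additional area at later volumes indicates incomplete assembly, once a denaturing gel has excluded proteolysis.

A failing reporter needs different linkers, relocated tags or untagged partner subunits, followed by fresh sizing and imaging. Repeat imaging matters because the suspected β defect rests on lysate evidence, and endogenous subunits may soften it in neurons. Calculate shares only from assembled reporters whose amplitudes have also been calibrated.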